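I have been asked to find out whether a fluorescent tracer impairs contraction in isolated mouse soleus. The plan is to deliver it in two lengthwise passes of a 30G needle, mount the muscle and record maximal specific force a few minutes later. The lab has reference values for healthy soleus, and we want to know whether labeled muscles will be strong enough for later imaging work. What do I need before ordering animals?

First I need to know what the injection alone costs. In isolated rat EDL, two such passes acutely remove about 30% of maximal specific force, even with an empty needle. That figure is not established for mouse soleus, so I shouldn't borrow it. But if something similar happens here, comparing with our reference values would make a harmless tracer look toxic.

I'll inject vehicle into four or five soleus muscles, using exactly the needle, path, volume and grip intended for the tracer. Each animal's opposite soleus will stay uninjected and wait the same length of time. Then I'll compare maximal tetanic specific force, since a twitch could look normal in a damaged muscle. For each pair, I'll divide the injected value by the uninjected one.

If the two sides match, ordinary vehicle controls will be enough. If the injected side is weaker, I'll multiply our reference force by the mean ratio, plan around that baseline, add untreated and needle-only groups, and judge the tracer against identically injected vehicle.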